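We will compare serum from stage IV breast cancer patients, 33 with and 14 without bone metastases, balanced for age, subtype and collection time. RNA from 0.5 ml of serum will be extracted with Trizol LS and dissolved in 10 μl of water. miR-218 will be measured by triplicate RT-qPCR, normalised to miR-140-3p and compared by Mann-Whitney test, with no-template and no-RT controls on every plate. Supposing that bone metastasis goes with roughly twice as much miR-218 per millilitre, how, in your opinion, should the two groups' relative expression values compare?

Let's start with what we calculate: miR-218 divided by miR-140-3p in the same extract. Serum volume, the 10 μl of water and any losses shared by both RNAs cancel. If the numerator doubles and the denominator holds steady, we get twice the relative expression.

So could our denominator move with bone metastasis? miR-140 is prominent in cartilage, which makes a skeletal contribution conceivable. To erase our effect, though, its serum level would also have to double. The 3p strand is widely expressed, including in blood cells, so bone lesions would need to add as much as all the existing sources combined. Both groups have stage IV disease and are balanced for collection time, and we have no particular reason to expect such a shift from disease or handling. We can see whether it holds by comparing the raw reference Cq values, since we start from equal volumes.

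Next, we have very little RNA, and Trizol precipitation at low input can recover different miRNAs unequally. But a sequence bias shared by both groups drops out of the fold change. To hide our effect, miR-218 recovery relative to the reference would have to halve specifically in the bone group. Doubling one scarce miRNA doesn't appreciably change the total RNA available as carrier, so we should mostly get scatter from this.

We should therefore expect relative miR-218 expression to be roughly twice as high in the bone metastasis group. With efficient amplification, their ΔCq, taken as miR-218 minus miR-140-3p, will be about one cycle lower, giving a value near 2 when the other group is set to 1. Individual patients will probably overlap, and whether 33 against 14 reaches significance by Mann-Whitney will depend on that spread.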